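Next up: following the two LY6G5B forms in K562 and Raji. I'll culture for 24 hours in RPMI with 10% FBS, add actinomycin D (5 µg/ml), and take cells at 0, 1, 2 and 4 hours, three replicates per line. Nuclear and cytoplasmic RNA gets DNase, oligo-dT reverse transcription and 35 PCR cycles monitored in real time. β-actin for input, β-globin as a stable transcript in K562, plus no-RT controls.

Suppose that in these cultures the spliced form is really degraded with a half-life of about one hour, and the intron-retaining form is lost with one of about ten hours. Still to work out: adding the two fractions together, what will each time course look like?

Let's imagine we get the wrong curves despite clean controls, and work backwards. Continued transcription could make the spliced form look stable, and steady actin and globin would not reveal it. But 5 µg/ml actinomycin D is ample to inhibit polymerase II promptly. We would need roughly a fifth of synthesis to persist to lift the four-hour value from 6% to 25%, which is unlikely at this dose.

Next, we could be replenishing the spliced pool by splicing the retained form, which needs no transcription. Its ten-hour half-life limits that supply to about 7% of the retained pool per hour. If the forms start equally abundant and every lost molecule is spliced, we get roughly 14% of the spliced signal remaining at four hours instead of 6%. That softens the tail, but hiding the rapid decline would take both a large excess of retained RNA and efficient conversion, and we have no evidence for that combination.

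Finally, β-actin also decays. If its half-life were roughly ten to twenty hours, normalising to it would raise our four-hour values by about 15 to 30%. That could flatten the retained curve but would barely affect the contrast, and β-globin lets us check for it in K562.

Adding the fractions as equal cell equivalents cancels movement from nucleus to cytoplasm, so we expect the same picture in both lines. At 0, 1, 2 and 4 hours, the spliced form should read about 100, 50, 25 and 6%, while the retained form reads about 100, 93, 87 and 76%. By four hours, those are delays of about four PCR cycles and 0.4 cycles. We will see one steep decay and one nearly flat line, although the window is too short to measure the ten-hour half-life precisely.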